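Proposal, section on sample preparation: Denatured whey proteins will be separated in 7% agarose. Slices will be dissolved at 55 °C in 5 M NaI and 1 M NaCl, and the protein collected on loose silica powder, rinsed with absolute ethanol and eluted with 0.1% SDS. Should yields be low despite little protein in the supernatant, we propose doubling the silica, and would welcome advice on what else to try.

Review: The fallback improves capture in a situation where capture would already have succeeded. When a substance leaves solution and never reappears, it is likely to be on the adsorbent, and its treatment before it got there may be what keeps it from leaving.

In this proposal that treatment is the 55 °C incubation. With spin columns, proteins heated in iodide appear to resist elution, possibly as aggregates formed by oxidation. I suspect that powder behaves similarly, in which case doubling it would recover nothing more, and a workable method might be abandoned.

Please make the first contingency the addition of fresh DTT, at about 1%, to the salts before warming. This substantially improves recovery from columns, whereas DTT confined to the eluent is inadequate even at 2%. Test it on powder with a known protein load, treated and untreated, and quantify the desalted supernatant, rinse and eluate against dilutions of the input. Keep the present salts, and use a pH just below 5 for the small whey proteins. If the diagnosis holds, the sample reduced before melting should give back some of the missing protein.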